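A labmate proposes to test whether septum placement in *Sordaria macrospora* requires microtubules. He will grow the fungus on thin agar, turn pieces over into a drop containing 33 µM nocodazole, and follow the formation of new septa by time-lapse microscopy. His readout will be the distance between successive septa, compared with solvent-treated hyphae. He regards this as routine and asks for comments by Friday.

Borrowing the customary dose, as he has, is the natural first move, but it may leave microtubules standing. On inverted agar, the related *Podospora anserina* still shows bundles at 175 µM, while 350 µM soon erases most, though this remains a visual impression. Findings are inconsistent across labs, and *Sordaria* could behave differently. He should check a series from 33 to 350 µM in his own setup, using tagged tubulin and DMSO-matched controls. I would approve the plan at the lowest dose that clears bundles, with treated septa scored only in cleared hyphae.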